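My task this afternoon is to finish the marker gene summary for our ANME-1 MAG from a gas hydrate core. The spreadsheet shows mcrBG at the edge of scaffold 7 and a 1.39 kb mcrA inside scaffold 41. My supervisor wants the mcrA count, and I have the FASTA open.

I can't just enter "one." That short gene could be a truncated duplicate, with the operon copy reduced to an uncalled scrap where scaffold 7 stops. Protein lists would miss it, so I'll search the raw bases after mcrG against full-length ANME-1 McrA in six frames. I'll also see whether XerC/XerD-type integrases bracket the gene on scaffold 41. Finding both means probably two copies, one in an operon interrupted by assembly. Only MAGs support this pattern, so I'll check junction reads. With too little sequence to search, I'll leave the count open.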